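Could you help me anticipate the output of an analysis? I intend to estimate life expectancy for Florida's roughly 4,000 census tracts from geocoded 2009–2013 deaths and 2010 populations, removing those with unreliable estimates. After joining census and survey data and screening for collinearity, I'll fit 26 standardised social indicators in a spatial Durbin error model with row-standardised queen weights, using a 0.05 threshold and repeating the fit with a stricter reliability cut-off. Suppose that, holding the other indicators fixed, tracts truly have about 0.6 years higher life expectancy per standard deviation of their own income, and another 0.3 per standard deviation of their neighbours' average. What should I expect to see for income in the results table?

The useful feature of a spatial Durbin error model is that its coefficients can be read directly. It contains each tract's own indicators and their spatial lags, but no lag of life expectancy, so there is no feedback multiplier. With row-standardised weights, lagged income is simply the neighbours' average, matching the effect you describe.

You might worry that neighbouring tracts share unmeasured features, leaving correlated residuals and overstated significance. The spatial error term is there to absorb that correlation. Queen weights will be imperfect, but leftover correlation mainly affects standard errors, and it would have to be severe to undermine the own-income result. Shifting the coefficients would require an omitted factor correlated with income after adjustment, and your supposition gives no reason to assume one.

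Survey income is also noisy at tract level. That can shrink the own-income coefficient and pass a little of its effect to the neighbours' average or to correlated indicators such as education. Real income differences between tracts are large relative to sampling error, so I would expect a modest shift that preserves the pattern.

You should see two positive income rows, with own income near 0.6 years and lagged income near 0.3, giving a total of about 0.9 if impacts are reported. This assumes the lag uses the same income units. If your 0.3 is per standard deviation of the smoother neighbour average, lagging standardised income will give a somewhat larger coefficient. With around 3,500 tracts and a residual spread near two years, rough standard errors are 0.05–0.08 for own income and 0.10–0.15 for its lag. Own income should be clearly significant, while the neighbour term is more likely than not to pass 0.05 but could be borderline. The stricter cut-off should give similar estimates, probably with slightly wider intervals.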